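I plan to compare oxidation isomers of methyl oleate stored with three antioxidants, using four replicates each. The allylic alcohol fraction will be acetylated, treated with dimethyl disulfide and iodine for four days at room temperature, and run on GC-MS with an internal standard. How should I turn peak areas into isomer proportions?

Before integrating, consider that your isomers pass through a reaction that can touch more than one group. Such steps can generate the very variety being measured. Similarly, a kinase used to prepare a peptide for crystallography probably phosphorylates its linker as well, creating a rival binding site.

Your acetate is also reactive, so these areas would partly describe the derivatization and could hide differences between antioxidants.

Each allylic acetate gives mainly two mono(methylthio) alkenes, mass 342, with tris(methylthio) products minor. The 9-acetoxy-10-ene and 11-acetoxy-9-ene therefore yield the same pair. Unacetylated alcohols mainly give normal adducts, though acid hydrolysis leaves mostly thioethers again.

Sum each pair as one allylic unit. For individual isomers, hydrogenate part of every replicate over Adams' catalyst before any hydrolysis, acetylate, and compare the alpha-cleavage ions marking each oxygen position.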